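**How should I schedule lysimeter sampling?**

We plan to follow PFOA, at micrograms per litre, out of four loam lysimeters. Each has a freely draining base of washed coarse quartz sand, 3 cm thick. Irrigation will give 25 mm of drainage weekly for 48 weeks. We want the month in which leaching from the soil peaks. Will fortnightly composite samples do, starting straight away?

**Best answer**

Your schedule assumes that the layer between soil and bottle passes the solute promptly. Supports with large surfaces can store dilute compounds and make them arrive late, provided that the attraction is strong enough. With PFOS it is: air-water interfaces in drained sand cost roughly 65 mm of drainage per centimetre, which would put your peak about two months late.

But you are measuring PFOA, whose affinity for those interfaces is about twenty times lower. Counting pore water, expect around 4 mm per centimetre, or 12 mm altogether. That is three or four days of flow and 1% of your total drainage. Even a threefold underestimate would leave the lag shorter than one sampling interval.

Keep the sand, begin collecting with the first irrigation, and analyse 24 fortnightly composites from each lysimeter.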